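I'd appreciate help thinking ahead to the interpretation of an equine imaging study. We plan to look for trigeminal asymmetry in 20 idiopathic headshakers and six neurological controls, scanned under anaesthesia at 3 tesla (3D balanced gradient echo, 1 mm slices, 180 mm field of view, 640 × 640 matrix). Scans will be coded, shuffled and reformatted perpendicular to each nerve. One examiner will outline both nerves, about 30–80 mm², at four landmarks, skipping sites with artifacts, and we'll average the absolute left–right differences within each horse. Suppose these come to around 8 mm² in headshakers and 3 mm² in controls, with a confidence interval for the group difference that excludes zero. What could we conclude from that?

Let's start with what we outline: the boundary between darker nerve and its surroundings, often bright fluid. Partial volume, oblique sections and banding can all shift it. Because we take absolute differences, even perfectly symmetrical nerves would score above zero, so the controls' 3 mm² may be largely measurement error.

If headshakers had no extra asymmetry, though, we would expect that same floor in both groups. To reach 8 mm² through error alone, their outlines would need to be nearly three times as noisy. With anaesthesia, a shared protocol, perpendicular reformats and coded scans, that is unlikely.

Could skipped sites do it? Larger sections may give larger absolute differences, but areas span only about 2.7-fold. We would need to retain almost exclusively the largest sites in headshakers and the smallest in controls, which is implausible and would be obvious from a tally.

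So we could conclude that these headshakers have greater trigeminal cross-sectional asymmetry than these neurological controls, by about 5 mm² on average, with the interval showing the precision. That supports an association compatible with unilateral or uneven nerve involvement. It does not tell us whether one nerve shrank or the other enlarged, whether asymmetry causes the signs, or whether it can diagnose an individual horse.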